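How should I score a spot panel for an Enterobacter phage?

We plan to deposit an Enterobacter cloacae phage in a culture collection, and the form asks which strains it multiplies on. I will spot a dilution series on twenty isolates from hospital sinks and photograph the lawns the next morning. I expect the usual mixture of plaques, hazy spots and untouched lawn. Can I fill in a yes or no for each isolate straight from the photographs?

A hazy spot without plaques does not settle whether phage can multiply. In clinical Klebsiella pneumoniae, some isolates with that pattern raise the titre in broth, although most do not. Whether Enterobacter does likewise is not established, so check each of your haze-only isolates.

Borrow the Klebsiella conditions: exponential cells in LB, 0.1 phage per cell, and 24 hours at 37 °C and 110 rpm. Titrate at the start and, after removing cells, at the end, always on the propagation strain. Include cell-free phage, the isolate by itself, and phage with the propagation strain. That last culture must amplify, or you repeat the run. If the isolate by itself produces plaques, identify the progeny first.

Look for a gain across independent repeats that exceeds counting error and cell-free drift, even if it is only severalfold. A gain could come from the bulk stock, a selected variant or a released prophage, so claim no mechanism.

On the form, enter those isolates as "amplifies in broth", apart from the plaque formers, and omit haze-only isolates without a detectable gain.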